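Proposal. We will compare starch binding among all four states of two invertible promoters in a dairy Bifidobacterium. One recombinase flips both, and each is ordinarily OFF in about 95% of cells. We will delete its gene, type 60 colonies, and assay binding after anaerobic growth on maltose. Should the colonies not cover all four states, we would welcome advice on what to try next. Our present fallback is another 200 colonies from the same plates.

Review. Both the screen and its fallback expect diversity from a step that creates none. Removing the means of changing state merely records what was there, and sampling more descendants of the same founders is likely to show the same record again.

Here about 90% of cells should be OFF/OFF and only 0.25% ON/ON, if the switches are independent. A 95% chance of catching ON/ON would take about 1,200 unrelated clones. The fallback could consume weeks and still leave out the strain in which both loci contribute to binding.

I would use any one confirmed deletant as the parent for the whole set, lending it the recombinase on a replicating plasmid and then curing it. For one Bacteroides recombinase, this evens out the orientations enough to recover rare combinations. Higher expression is a plausible reason but is unproven, and your enzyme may behave differently.

Choose a plasmid that replicates in your strain and does not integrate. After growth under selection, compare orientation PCRs with the parent and wild type. Both forms of each promoter should be well represented, and if they aren't, passage longer or adjust expression. Then grow several cultures without antibiotic, type sensitive clones, and confirm that the plasmid is gone. If a combination never appears, install it by allelic exchange.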